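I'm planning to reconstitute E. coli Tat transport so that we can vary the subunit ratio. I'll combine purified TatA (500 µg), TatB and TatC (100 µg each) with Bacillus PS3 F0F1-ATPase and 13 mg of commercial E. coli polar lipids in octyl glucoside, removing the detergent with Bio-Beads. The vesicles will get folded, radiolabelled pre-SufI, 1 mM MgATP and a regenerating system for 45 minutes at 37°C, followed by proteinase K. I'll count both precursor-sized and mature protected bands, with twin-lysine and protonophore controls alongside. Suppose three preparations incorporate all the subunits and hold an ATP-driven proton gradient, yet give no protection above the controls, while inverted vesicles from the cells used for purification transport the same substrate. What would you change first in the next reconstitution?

Your inverted vesicles would show that the pre-SufI is competent and that the protection assay can detect transport. Counting precursor-sized bands covers the absence of signal peptidase, while a sustained gradient argues against leaky vesicles or a thermophilic ATPase too sluggish at 37°C.

The subunit ratio is tempting, but your inputs give roughly fifteen TatA per TatC, and a 100 nm vesicle should carry around twenty TatC. Even with half facing the wrong way, I'd expect some transport. Damage during purification remains possible. So does a weak electrical potential, which E. coli Tat depends on and a pH probe doesn't report, although a pumping ATPase should generate one unless counterions collapse it.

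The lipid worries me more. Commercial polar extract is a good source of bulk phospholipids, which is all many transporters need, but it contains only what survives organic extraction and solvent fractionation. The inner membrane also holds MPIase, a scarce glycolipid whose long sugar chain makes it partition away from ordinary phospholipids. Your inverted vesicles would retain it, whereas your proteoliposomes probably contain very little. MPIase helps hydrophobic segments enter the bilayer, and Tat needs its signal peptide to move from the membrane surface deep into the TatBC receptor. If that step depends on the glycolipid, you could have every protein present and a good gradient, yet see nothing at any subunit ratio. Your result wouldn't prove this, and I'm only moderately confident, but it is a specific difference between the working and failing membranes that you can test directly.

I would therefore first add MPIase purified from E. coli membranes, at a few levels up to about five percent of lipid mass. Keep the protein amounts fixed, and run an unsupplemented batch alongside with your existing controls. As one precaution, confirm with oxonol VI that these vesicles develop an electrical potential in the transport buffer, since its absence could hide a real rescue.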